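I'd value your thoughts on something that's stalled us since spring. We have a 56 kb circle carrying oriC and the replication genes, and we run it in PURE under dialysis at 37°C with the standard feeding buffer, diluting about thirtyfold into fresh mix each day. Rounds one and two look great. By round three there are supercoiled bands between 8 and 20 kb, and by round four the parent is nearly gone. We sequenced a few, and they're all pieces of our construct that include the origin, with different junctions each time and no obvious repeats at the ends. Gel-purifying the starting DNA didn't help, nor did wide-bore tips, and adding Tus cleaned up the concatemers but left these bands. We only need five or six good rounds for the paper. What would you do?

I'd keep your dialysis setup and add 8% (w/v) dextran 200,000 to both the reaction and the feeding buffer in every round. These look like deletion circles that arise during replication, probably by breakage and religation, then outgrow the parent because they are shorter and share its proteins. Purifying the input can't prevent that, but crowding can suppress them, possibly by stabilizing the DNA or proteins. Five or six rounds is a realistic aim, though protection over longer series is uncertain. Start at 50 pM, run nine hours with shaking, and dilute by the measured fold amplification. Carry a line without dextran for at least three rounds, since the first two may look alike.

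If the bands persist, size-select the parent between rounds. Run each product on 0.5% low-melting agarose at 1 to 2 V/cm, beside supercoiled parent. Stain only the marker lane, cut out the matching band without UV, and recover it with agarase and drop dialysis. Seed the next round at your usual concentration. Test recovery on spare round-one material first, since nicking and losses are the main risks, and relaxed small circles can run near the supercoiled parent.

Gentler passaging is another fallback. Thirtyfold dilution requires about five doublings per round, so your two good rounds represent about ten. Six rounds at threefold need about the same number, though they demonstrate no more total amplification. Also sample at 4, 8 and 24 hours and transfer when the parent plateaus, since further incubation is likely to favor the small circles.

If dextran isn't enough, the choice depends on what the paper claims:

- If it claims repeated self-encoded replication, size selection is reasonable as long as you report it.
- If it claims maintenance without purification, use water-in-oil droplets at about 0.1 to 0.3 templates each, re-emulsifying every round. Deletions then lose access to the parent's proteins. This is the more durable solution, but you lose dialysis feeding, so first check that single templates amplify in one batch round.

Keep Tus in, run three lines, and save DNA from every round. Monitor the qPCR ratio of oriC to a site absent from your sequenced deletion circles, and if it climbs, restart from a round before the rise. Begin with fresh parent, because your good-looking round two probably already contains the deletions, and dextran may not remove them. Sequence the final product, since origin mutations can spread without changing its size.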